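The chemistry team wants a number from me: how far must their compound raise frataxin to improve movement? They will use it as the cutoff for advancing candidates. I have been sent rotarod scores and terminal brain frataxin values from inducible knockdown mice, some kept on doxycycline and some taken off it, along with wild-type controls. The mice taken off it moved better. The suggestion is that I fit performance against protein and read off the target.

That curve assumes frataxin caused the improvement. Yet the mice that came off doxycycline also escaped an inhibitor of mitochondrial translation, which may be especially hard on deficient animals. Wild-type controls would not reveal this. If I credit drug relief to a slight protein gain, I could set the cutoff far too low and advance useless compounds.

I will mark any present estimate as provisional and request a cleaner experiment. Impaired mice, all on unchanged doxycycline, should be randomized to empty AAV or shRNA-resistant frataxin, at piloted doses approaching normal expression without cardiac overload. A withdrawal group goes alongside. After about twelve weeks of testing, I will relate performance to protein within the medicated groups, checking heart and muscle as well as brain.

If withdrawal outperforms the vector at similar protein levels, I will suspect drug relief, after checking cell coverage, toxicity and neuron loss.

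Small gains might truly suffice, since the evidence for drug sensitivity is modest and other labs' findings vary. Dosing an independent frataxin-deficient model with doxycycline would let me check.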